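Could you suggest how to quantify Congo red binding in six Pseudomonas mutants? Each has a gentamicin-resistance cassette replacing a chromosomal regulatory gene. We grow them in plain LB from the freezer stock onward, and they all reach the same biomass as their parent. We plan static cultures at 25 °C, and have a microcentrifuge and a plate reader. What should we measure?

You might fear that poor growers would pass for poor binders, but equal biomass disposes of that.

The simplest readout is dye lost from the supernatant. Like any measure of consumption, it runs high if a second process draws on the same pool. Yeast respiratory complex I, for instance, looks too active when a contaminating enzyme consumes its substrate too. In cultures kept under gentamicin selection, the antibiotic can precipitate Congo red and imitate binding, so it must stop at the overnights. Your strains carry only the resistance gene, however. Their medium contains no gentamicin to precipitate anything.

Use ordinary depletion, then. Start at OD600 0.05 in LB with 40 µg/mL dye. After incubation, break up pellicles, spin at 14,000 × g for five minutes, and read at 490 nm. Subtract each strain's dye-free reading, and express the loss as a percentage of cell-free dye medium.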